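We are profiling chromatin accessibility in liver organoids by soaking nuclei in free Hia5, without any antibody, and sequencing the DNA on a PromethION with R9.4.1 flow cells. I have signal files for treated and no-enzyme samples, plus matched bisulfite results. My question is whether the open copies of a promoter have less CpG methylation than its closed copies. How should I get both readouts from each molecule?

These reads arise when Hia5 deposits 6mA on exposed DNA, so CpGs in open promoters enter the pore surrounded by modified adenines. Those neighbours change the current. Megalodon's all-context model, the tempting single tool, then becomes unreliable for CpGs, and its errors could masquerade as an effect of accessibility.

Give the CpGs to a hidden Markov model caller, either Nanopolish or nanoHiMe, since both withstand nearby 6mA. Prepare Guppy high-accuracy basecalls and minimap2 alignments. For Nanopolish, follow `nanopolish index` with `nanopolish call-methylation`. Keep calls whose log-likelihood ratio has a magnitude of at least 1.5, with positive meaning methylated.

Measure accessibility separately with nanoHiMe in approximately 50-bp windows, because narrower ones lose accuracy. Try cutoffs around a stringent log-likelihood ratio of 32, using your no-enzyme reads to judge background. Then match the two outputs by read name and location.

Direct evidence for your design is thin. Verify correlation and average signed difference against bisulfite in heavily and lightly labelled regions separately.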